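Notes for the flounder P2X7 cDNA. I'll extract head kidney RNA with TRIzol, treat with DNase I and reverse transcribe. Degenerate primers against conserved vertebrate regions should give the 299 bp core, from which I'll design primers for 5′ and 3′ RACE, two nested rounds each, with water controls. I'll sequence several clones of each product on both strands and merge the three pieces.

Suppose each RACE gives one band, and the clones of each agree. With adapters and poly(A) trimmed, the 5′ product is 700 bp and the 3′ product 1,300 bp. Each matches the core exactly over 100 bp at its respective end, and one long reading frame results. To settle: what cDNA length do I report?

The three pieces total 700 + 299 + 1,300 = 2,299 bp. Each of the two 100 bp overlaps has been counted twice, so merging removes 200 bp. Equivalently, the two RACE products are separated by 99 bp supplied only by the core.

If the assembled length later proved wrong despite clean water controls, the unseen step would be the assumption that all three pieces came from the same transcript. A paralogue would have to match the core exactly over 100 bp, which is unlikely for different P2X genes. Splice variants could share those overlaps, but joining incompatible ends would require different variants to dominate the two reactions. Single bands, agreeing clones and one long reading frame give no sign of that. Polymerase errors are mostly substitutions, which do not alter length, and comparison of several clones should expose sporadic ones.

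The other blind spot is reverse transcription stopping short of the cap, which could yield a clean but slightly shortened 5′ product. A single band and agreeing clones argue against random stopping. Any remaining shortfall would most likely affect the untranslated leader and the assignment of the transcription start, without changing the length of the cDNA actually cloned.

The length to report is 2,099 bp, excluding adapters and the poly(A) tail, described as a cDNA assembled from the core and overlapping RACE products. An end-to-end PCR would provide direct confirmation of the assembly and is expected to agree.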